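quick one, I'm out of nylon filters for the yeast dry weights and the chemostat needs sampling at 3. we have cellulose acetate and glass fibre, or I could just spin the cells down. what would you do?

I'd use the cellulose acetate, provided it's 0.45 µm or thereabouts. It retains yeast well and is the closest swap for nylon.

Start drying some now, since they need to be dry before you tare them. Rinse with water, dry to constant weight at about 70 to 80 °C, cool in a desiccator and weigh. Filter your usual volume in duplicate, aiming for at least 10 mg of cells, wash twice with water and dry the same way. Run a blank with cell-free medium to correct for any change in filter weight.

If the filters aren't ready by 3, sample on time and keep it on ice briefly. Glass fibre is fine if it's a fine grade such as GF/F or GF/C. I'd only spin if the filters clog, as it's easy to lose cells while washing pellets.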